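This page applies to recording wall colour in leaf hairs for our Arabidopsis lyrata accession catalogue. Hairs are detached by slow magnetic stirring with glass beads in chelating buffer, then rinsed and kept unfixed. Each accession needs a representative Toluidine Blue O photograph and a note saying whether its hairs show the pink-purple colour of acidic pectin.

1. Begin with an hour in 0.01% dye, dark and at room temperature. Stirred A. thaliana trichomes need about this long, although vortexed ones colour within five minutes, probably through injury.
2. Examine contrasting accessions at 5, 30, 60 and 120 minutes, because the timing may differ in this species. Standardise on a time when the stained fraction has stopped rising in all.
3. Extend staining before recording pale hairs as negative. Intact cells may simply admit dye slowly, so an early photograph can hide pectin that is present.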